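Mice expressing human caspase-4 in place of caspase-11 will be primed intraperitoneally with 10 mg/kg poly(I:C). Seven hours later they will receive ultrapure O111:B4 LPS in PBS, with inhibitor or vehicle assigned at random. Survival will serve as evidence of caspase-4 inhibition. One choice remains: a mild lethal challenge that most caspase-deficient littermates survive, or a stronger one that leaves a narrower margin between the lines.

This draft validates its readout by removing only the intended target. Doing so can't reveal whether something else is equally essential, and anything that is offers a drug another route to the same result. Your mice retain TLR4, so under mild challenge a compound blocking that receptor could be mistaken for an inhibitor of the human enzyme.

In ordinary mice, poly(I:C) doesn't by itself make LPS lethality TLR4-independent. Limited evidence puts the necessary challenge near 25 mg/kg, which only about one *Casp11*−/− mouse in four survives. Your line may differ in sensitivity, so prefer the stronger challenge, subject to these checks.

1. Breed the humanised line onto a *Tlr4*−/− background.
2. Titrate up towards 25 mg/kg, and beyond if needed, in primed humanised mice with and without TLR4 and in caspase-deficient littermates. Observe beyond 48 hours.
3. Select the lowest dose at which mice lacking TLR4 reliably reach humane endpoints. If caspase-deficient mice have no advantage there, abandon survival as the readout.
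4. Otherwise, compare inhibitor with vehicle at that dose on both TLR4 backgrounds, sizing groups for partial rescue.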